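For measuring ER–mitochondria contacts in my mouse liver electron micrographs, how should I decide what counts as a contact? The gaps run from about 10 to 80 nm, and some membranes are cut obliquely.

I'd count a contact wherever ER runs within 30 nm of the outer mitochondrial membrane, measured between the cytosolic faces, for a minimum length of about 30 nm. There is no universal cutoff, but that gap is widely used and covers the range usually associated with calcium and lipid transfer. Fix the rule before comparing groups, and measure blind.

Keep the wider gaps as a separate class, from 30 to 80 nm. Hepatocytes have abundant rough ER wrapped around mitochondria at roughly these distances, and it can change independently of tight contacts. Record the gap, length and presence of ribosomes for each segment, so you can check whether your conclusion survives cutoffs of 20, 30 and 50 nm.

Measure gaps only where both membranes appear as crisp lines. Oblique membranes smear through the thickness of a 70 nm section, which can obscure or distort the gap, and you can't reliably correct this from one image. Mark those stretches as unscorable and remove them from both the contact length and the mitochondrial perimeter. Check that the excluded fraction is similar between groups.

Make your main readout the percentage of scorable perimeter in contact, and also report gap width, contact length and mitochondrial size, since swelling alone can change coverage. In Fiji, trace both membranes and use a distance map to get the separation along their length. Pixels of about 1 to 2 nm are adequate, and saved traces let you change thresholds without redrawing.

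Sample around 50 mitochondria per mouse across at least ten systematically chosen hepatocytes, ideally with four to six mice per group, and treat the mouse as the replicate. Match fixation, lobular zone and feeding state, because liver contacts remodel within hours of a meal. Have a colleague score ten images first to expose ambiguous rules. If your conclusion depends on a few nanometres or on three-dimensional contact area, use tomography on a subset.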